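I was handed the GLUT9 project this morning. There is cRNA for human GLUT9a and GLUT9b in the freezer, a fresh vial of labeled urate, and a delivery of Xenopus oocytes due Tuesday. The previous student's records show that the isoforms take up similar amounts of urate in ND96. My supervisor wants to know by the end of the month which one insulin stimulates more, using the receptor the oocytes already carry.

My first instinct is to add insulin to the existing assay, but ND96 contains 2 mM K⁺. That is enough to keep the native insulin response small. I could miss a severalfold rise in GLUT9a and name GLUT9b the only responder, then get the same misleading answer on every repeat.

So I need an isotonic bath with the KCl exchanged for NaCl. I will work in this order.

1. I will make 98 mM NaCl, 1.8 mM CaCl₂, 1 mM MgCl₂ and 5 mM HEPES at pH 7.4.
2. I will let the injected cells express in ND96 and wash them into the new bath on assay day.
3. I will pretreat for 30 minutes with insulin spanning 50 nM to 1 μM, then allow 60 minutes of uptake at 25°C. Both stages must be K⁺-free, and I need a time course showing that stimulated uptake stays linear.
4. I will duplicate the layout in ND96, giving each bath its own untreated and water-injected groups.
5. I will blot for phospho-Akt and phospho-ERK. I will also test 50 μM LY294002, which should remove nearly all stimulation, and include it alone because it lowers basal uptake.
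6. I will use OAT10 as a responder and URAT1 as a nonresponder, both preloaded with their counter-anions.
7. I will subtract background and calculate S/B and S − B from stimulated uptake S and basal uptake B.

I cannot assume the matching baselines will survive potassium removal. If GLUT9b starts higher, GLUT9a could win on fold change while both gain about the same amount of urate.

My report will give both measures and name the bath. It cannot rank the isoforms in a kidney. Voltage or direct K⁺ effects on GLUT9 might also contribute, so I will compare membrane potential and phospho-Akt between baths.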